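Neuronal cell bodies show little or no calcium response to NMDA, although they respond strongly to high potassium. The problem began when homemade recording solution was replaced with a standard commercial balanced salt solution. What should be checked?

Check the magnesium first. Standard Hanks' and Earle's solutions contain roughly 0.8 to 0.9 mM, which blocks NMDA receptors at resting potential, whereas homemade solutions for NMDA experiments often omit it. High potassium opens voltage-gated calcium channels, so that response survives.

Compare the bottle's formulation with the old recipe, in this order:

1. If magnesium is present, switch to a magnesium-free solution for both the bath and the NMDA dilution. Commercial magnesium-free versions usually lack calcium too, so add that back.
2. Look for glycine or D-serine. The receptor needs a co-agonist, and standard salt solutions contain neither. Add 10 µM glycine, particularly with fast perfusion, which removes what the cells release.
3. Compare calcium. Hanks' has about 1.3 mM against 2 mM in many recipes. This would only reduce the response modestly, but topping it up is easy.
4. Measure pH at the chamber, since acidity inhibits NMDA receptors and bicarbonate solutions drift without the right gassing. In room air, use a low-bicarbonate or bicarbonate-free solution with 10 to 20 mM HEPES at pH 7.4.

The quickest test takes one coverslip. Apply 100 µM NMDA for 20 seconds in the commercial solution, then with added glycine, then in magnesium-free solution with glycine, washing for about five minutes between applications. Recovery at the second step points to the co-agonist, and recovery at the third points to magnesium. Both may contribute. Confirm that 100 µM AP5 blocks the restored response.

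If neither helps, make a batch of the old solution and test sister coverslips with fresh NMDA. If that works, simply return to the old recipe. If it fails too, check culture age, since NMDA responses can be small in the first week.

Keep the cells in magnesium until shortly before recording, because prolonged removal causes bursting and toxicity. Adding 0.5 µM TTX keeps the baseline quiet.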